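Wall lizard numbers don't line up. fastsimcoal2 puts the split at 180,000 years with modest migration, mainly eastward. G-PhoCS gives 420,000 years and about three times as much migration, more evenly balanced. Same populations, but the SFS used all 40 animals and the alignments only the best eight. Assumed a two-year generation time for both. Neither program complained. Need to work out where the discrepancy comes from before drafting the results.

My best bet is the trade-off between split time and migration. An old split with plenty of gene flow and a young split with little can give similar differentiation, and your estimates differ in just that way. If the real history is secondary contact, both models are wrong and could settle on different compromises without complaining.

There are three other candidates, likeliest first:

- The scaling may differ. The 2.3-fold gap is close enough to two that you should check generation time was applied exactly once in each. Both need the same per-generation mutation rate, and the G-PhoCS print factors must be undone. Also, fastsimcoal2 counts gene copies and defines migration backward in time, while G-PhoCS bands run forward and are scaled by mutation rate. A mutation rate mismatch alone wouldn't raise both age and migration.
- The sites may differ. A minor allele filter, missed heterozygotes in the poorer animals or a wrong monomorphic count would distort the SFS. The fix is to rebuild it from the same neutral regions, with no frequency filter, projecting down for missing data.
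- The best eight may be unrepresentative. If they cluster by locality or include admixed animals on a PCA, choose again.

Audit the conversions first, since that takes an hour. The most telling run is then fastsimcoal2 with the split fixed at several values from 90,000 to 210,000 generations, using about 50 starts each and at least 100,000 simulations. A nearly flat likelihood, with migration rising alongside age, would confirm the trade-off. If the young date clearly wins, fit an SFS from the same eight animals and loci. A shift toward 420,000 years would implicate the data, while no shift would point to the models. Meanwhile, run two fresh G-PhoCS chains and fit secondary contact with size changes. If G-PhoCS puts either direction above about one migrant per generation, the amount and direction can change between chains, so compare all three before trusting its more even balance.

If the programs still disagree, report both with intervals, concluding that gene flow is supported, the date is poorly constrained and the eastward bias is tentative.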